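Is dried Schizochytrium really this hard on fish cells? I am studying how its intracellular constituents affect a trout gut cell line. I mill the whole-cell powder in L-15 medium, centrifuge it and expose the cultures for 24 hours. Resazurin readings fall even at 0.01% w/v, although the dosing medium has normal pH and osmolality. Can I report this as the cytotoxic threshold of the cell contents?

Not yet, because your extract also contains whatever broth dried onto the biomass. Centrifuging after milling leaves that material dissolved. Normal osmolality does not clear it of blame: even pure sodium chloride at 0.01% adds only about 3 mOsm/L, so your reading excludes only bulk osmotic stress.

Rinse the cells while they are still whole. Make a gentle 10% w/v suspension in L-15, pellet at the lowest workable speed and keep the liquid. Rinse a second time, refill to the initial volume and mill cold, confirming breakage under the microscope. Clarify lightly, since hard spins or filters can remove lipids. Oily cells may float, so take care not to discard them.

Compare rinsed and unrinsed extracts from 1% down to 0.0001% over 24 hours, basing doses on starting powder weight. Test the rinses at equivalent doses, and rinse again if the last is toxic.

The evidence is limited to short exposures of mammalian cells to algal extracts, and the harmful substance is unidentified, so let your controls decide. Toxic rinses and a better-tolerated extract that retains its protein would indicate that your first threshold reflected removable material.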